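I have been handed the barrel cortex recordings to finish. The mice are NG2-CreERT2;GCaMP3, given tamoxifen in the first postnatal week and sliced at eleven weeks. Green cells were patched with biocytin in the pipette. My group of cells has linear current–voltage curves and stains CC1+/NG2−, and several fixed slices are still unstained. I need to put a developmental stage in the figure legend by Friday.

First, I will label them "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence." Eleven weeks makes "mature" tempting, but GCaMP3 fades as these cells mature, so whoever patched them probably passed over the myelinating ones. Linear curves and CC1 cannot settle it, because both appear before myelin does. The fading has only been described qualitatively, so I will stain the spare slices for myelin basic protein (MBP). I expect negative branches, and will upgrade a cell only if thin confocal sections show its filled processes continuing into MBP+ sheaths.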